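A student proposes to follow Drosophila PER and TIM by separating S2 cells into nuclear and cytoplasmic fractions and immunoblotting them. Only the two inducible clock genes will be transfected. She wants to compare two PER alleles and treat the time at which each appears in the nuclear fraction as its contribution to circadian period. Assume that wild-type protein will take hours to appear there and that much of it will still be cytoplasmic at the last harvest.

Question 1. Why can't she read the blots directly as clock timing?

Slow, unfinished entry is a sign that the culture may be shaping the result. In one S2 subline showing this pattern, supplying importin α1 brings the start of entry forward by roughly two hours and makes PER and TIM clearly nuclear in most cells by eight hours. Supplying extra to flies leaves their behavioral period as it was. A different subline reaches almost full entry with no supplement, so she cannot predict her own cells' response from either. Cleaner fractions or more harvests would not settle the matter.

Question 2. What should she do before comparing alleles?

She should transfect inducible wild-type PER and TIM together with either constitutive importin α1 or an equal amount of empty vector. The importin must be full length. The version missing the importin-β-binding domain binds TIM more tightly but fails to drive import. As negative controls, she should include PER alone and PER with TIM carrying a mutated nuclear localization signal, both of which remain cytoplasmic even with added importin.

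She should harvest two, four and eight hours after induction, fixing and staining some cells from each sample before fractionating the rest. A blot pools cells and cannot distinguish partial entry in all of them from full entry in a few. She should therefore score at least 100 stained cells per condition as nuclear, uniform or cytoplasmic, without knowing which sample is which.

Question 3. How does the outcome determine her main experiment?

She should examine both when entry begins and how complete it becomes, since a gain in either counts. If neither changes, she should blot the alleles without added importin. If either improves, she should describe entry as sensitive to importin dose and run each allele beside wild type, both with and without the importin plasmid.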